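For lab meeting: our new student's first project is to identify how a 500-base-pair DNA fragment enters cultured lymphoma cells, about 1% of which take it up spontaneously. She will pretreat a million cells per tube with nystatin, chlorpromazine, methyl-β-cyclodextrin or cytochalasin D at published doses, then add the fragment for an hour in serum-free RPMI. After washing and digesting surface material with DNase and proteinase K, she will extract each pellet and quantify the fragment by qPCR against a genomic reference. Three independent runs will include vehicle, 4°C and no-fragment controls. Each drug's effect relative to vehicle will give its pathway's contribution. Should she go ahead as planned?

Your readout gives pathway contributions only if the recovered fragment comes from normal uptake into healthy cells, and each drug changes it by blocking one route. Some of that is well covered. One percent of a million is about 10,000 cells, which should be ample for qPCR. The digestion and 4°C control address surface binding, and the no-fragment control addresses contamination.

The difficulty is that the other 99% of cells are in the pellet too. Nystatin and methyl-β-cyclodextrin act on membrane cholesterol, and chlorpromazine is a membrane-active amphiphile. Doses tolerated by other lines can injure lymphoma cells, especially without serum. Suppose a drug completely blocks the real route but lets a similar amount of DNA leak into just 1% of the remaining cells. She would see no effect and exclude the correct pathway. DNase would clear the fragment from cells that stay open, but not from those that reseal during washing. Conversely, a drug that kills the rare competent cells would look like a specific inhibitor.

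Neither event would noticeably change the genomic reference or overall viability. The vehicle and 4°C controls would not reveal drug-induced injury, and three runs could simply reproduce it. Even without injury, the effects cannot be read as shares: cholesterol extraction also impairs clathrin uptake, and actin serves several routes.

There is thus a serious risk that she would name the wrong pathway, so I would not run it as planned. Have her use a fluorescently labeled fragment and measure uptake cell by cell, ideally by imaging flow cytometry, scoring the fraction of positive cells and their internal signal. She should include a membrane-impermeant dye during the incubation, so that even transiently leaky cells are marked and excluded, and titrate each drug against a known cargo, such as transferrin for chlorpromazine. Reduced uptake in intact cells at a working, nontoxic dose would then give her a credible candidate route.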